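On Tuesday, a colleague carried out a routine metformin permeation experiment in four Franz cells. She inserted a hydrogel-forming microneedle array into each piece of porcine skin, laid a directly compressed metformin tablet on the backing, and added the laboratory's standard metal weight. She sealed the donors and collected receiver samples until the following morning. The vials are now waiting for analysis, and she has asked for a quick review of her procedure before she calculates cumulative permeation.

The procedure is appropriate, and she can analyse the samples as usual. I would have questioned the mounting had she flooded the donors with a drug solution. In that arrangement, a loose mesh weight may allow the needles to lift while still unswollen, leaving cells with no delivery, and the remedy is an open, rigid grid clamped above a thin spacer. She dosed with a tablet, however. The weight bears on the tablet and the tablet bears on the array, so drug contact and downward pressure come together. No rebuild is called for.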